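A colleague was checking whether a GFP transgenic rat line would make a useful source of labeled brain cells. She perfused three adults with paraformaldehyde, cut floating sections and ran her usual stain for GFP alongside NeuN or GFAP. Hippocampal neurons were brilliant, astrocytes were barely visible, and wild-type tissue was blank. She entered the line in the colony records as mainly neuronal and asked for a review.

In aldehyde-fixed brain, astrocytes that express GFP can stain faintly beside bright neurons, probably because fixation masks epitopes. Her blank control cannot reveal missed cells, so the entry is premature. Before blocking, she should heat sections at 80°C for 15 minutes in 0.1 M Tris (pH 8.0) with 50 mM glycine. She should then stain and image them exactly like unheated neighbors, including wild-type tissue in both sets. Evidence for this remedy is limited, so her comparison decides: if more astrocytes become positive while wild-type tissue stays blank, she should adopt heating.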